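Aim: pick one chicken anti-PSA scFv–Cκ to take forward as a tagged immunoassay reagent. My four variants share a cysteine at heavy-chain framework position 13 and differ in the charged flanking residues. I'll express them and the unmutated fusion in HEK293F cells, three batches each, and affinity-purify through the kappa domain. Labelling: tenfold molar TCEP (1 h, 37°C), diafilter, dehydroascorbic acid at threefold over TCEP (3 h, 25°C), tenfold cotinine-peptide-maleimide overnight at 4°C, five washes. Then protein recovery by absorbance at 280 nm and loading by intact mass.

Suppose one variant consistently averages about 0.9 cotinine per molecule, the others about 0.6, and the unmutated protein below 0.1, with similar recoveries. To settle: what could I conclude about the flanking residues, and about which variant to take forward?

I'm borrowing a reduction and reoxidation procedure developed for cysteine-engineered IgGs. It relies on native disulfides either staying buried or closing again, while the engineered cysteine is uncapped and remains free. Does my fusion behave that way? Chicken heavy chains often have extra disulfides involving CDR3, and a kappa domain can retain a terminal cysteine with no heavy-chain partner. Either could take up maleimide. But the unmutated fusion has those same cysteines and loads below 0.1 after identical treatment. That is too little to explain a gap of 0.3, and a few surface substitutions are unlikely to expose them. Doubly labelled species in my mass spectra would reveal it if they had.

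Could the charge changes distort the mass measurement? Each loading compares labelled and unlabelled forms of the same variant, so differences in ionisation between variants largely cancel. Turning 60% into 90% would need a sixfold shift in relative response, which is implausible for the same small tag on such similar proteins.

I should be more careful about mechanism. Nearby charges can alter thiol pKa, but an overnight reaction with excess maleimide measures final yield. That also reflects uncapping, reoxidation and adduct stability, so I can't attribute the improvement specifically to a faster-reacting thiol. This doesn't affect the ranking, because yield under this procedure is what I need.

I'd conclude that labelling depends on the introduced cysteine and that the flanking residues influence its efficiency, with the best combination giving about 90% occupancy against 60%, at no cost in recovery. I'd take the 0.9 variant forward, confirming as the next development step that the conjugate still binds PSA and is detected by anti-cotinine antibody in the intended assay.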